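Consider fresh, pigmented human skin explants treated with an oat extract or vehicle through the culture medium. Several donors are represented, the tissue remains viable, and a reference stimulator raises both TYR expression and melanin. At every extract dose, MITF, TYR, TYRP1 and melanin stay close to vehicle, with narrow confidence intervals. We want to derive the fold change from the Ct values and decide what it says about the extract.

Ordinarily we compare extract with vehicle, which can miss potentiators in B16F10 monoculture. If induction requires signal multiplied by gain to cross a threshold, raising gain achieves nothing without signal. That is why monocultures need an individually inactive αMSH dose, near 0.2 nM, or added keratinocytes.

Explants already contain keratinocytes, so the ordinary comparison holds. Each PCR cycle approximately doubles product, making relative expression proportional to 2^(−ΔCt), where ΔCt is target minus reference. Dividing treated by vehicle gives 2^(−ΔΔCt). Values near one therefore support no stimulation under these conditions.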